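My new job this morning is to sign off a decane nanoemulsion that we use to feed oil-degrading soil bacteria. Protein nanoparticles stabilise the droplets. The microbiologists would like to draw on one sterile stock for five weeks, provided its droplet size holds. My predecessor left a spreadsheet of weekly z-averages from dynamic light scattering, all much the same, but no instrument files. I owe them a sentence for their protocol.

What can that spreadsheet support? Decane is soluble enough to migrate from small droplets to large ones, and a particle-stabilised emulsion can broaden, or even develop a second population, with hardly any movement in its z-average. I cannot check for rising polydispersity without the files. So my sentence must be: "The z-average held steady, but it can miss ripening, and we do not yet know how much this stock coarsens."

Nor can I assume growth. The evidence concerns a few copolymer particle systems, and proteins may differ.

To find out, I need the droplets sorted by size before detection. I will book analytical centrifugation for fresh stock and each week afterwards. Creaming velocity v gives diameter through d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. From the overlaid volume-weighted distributions I will record the mean, standard deviation and any coarse population. Width may move first, so I will sign only if it, too, stays within the scatter between replicates.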